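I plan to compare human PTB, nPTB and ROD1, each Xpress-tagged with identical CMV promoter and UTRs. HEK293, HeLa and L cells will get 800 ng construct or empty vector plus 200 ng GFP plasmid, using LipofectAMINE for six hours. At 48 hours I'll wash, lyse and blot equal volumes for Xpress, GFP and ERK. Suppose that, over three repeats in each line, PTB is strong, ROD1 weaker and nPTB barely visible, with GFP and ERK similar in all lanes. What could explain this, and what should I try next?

Something within the coding sequences is limiting expression, and my first suspect is poor codon usage in nPTB. Compare their codon content, then test a codon-optimised nPTB encoding the identical protein.

Similar GFP and ERK signals make transfection and loading differences unlikely, while the shared promoter, UTRs and tag largely equalise transcription signals and detection. Agreement across three lines argues against a cell-specific quirk. That leaves translation, mRNA abundance or protein turnover. Measure the transcripts by RT-qPCR on DNase-treated RNA, and compare protein decay by pulse-chase. Rescue by synonymous recoding would place the limitation in the nucleotide sequence, and similar mRNA levels would then point to translation.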